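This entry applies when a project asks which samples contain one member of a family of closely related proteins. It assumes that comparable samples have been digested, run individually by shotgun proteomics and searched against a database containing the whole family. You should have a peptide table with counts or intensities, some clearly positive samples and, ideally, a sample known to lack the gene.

1. Inspect the known negative first. Negatives can yield several unique peptides, so requiring two can overcall presence, while requiring none can prevent any absence call.
2. Map peptides exclusive to the target onto its mature sequence, because shared peptides cannot distinguish relatives.
3. Calculate coverage as 100 × residues these peptides cover in this sample / residues they cover in any sample. This excludes uninformative sequence.
4. Plot coverage against the mean abundance of non-overlapping exclusive peptides spanning that region. This is the decisive comparison, since real protein gives strong signal throughout and background gives scattered traces.
5. Place cutoffs between the groups. Score strong, nearly complete samples present and weak, patchy samples probably absent. Leave others unresolved, and report abundance if there is no gap.
6. Check an abundant relative expected everywhere, since poor loading can mimic absence.
7. Confirm representative calls by sequencing or a specific antibody, because error rates are unknown.

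For mixed tandem mass tag batches, compare intensities against known negatives in the same batch instead, because absent proteins can appear almost fully covered.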